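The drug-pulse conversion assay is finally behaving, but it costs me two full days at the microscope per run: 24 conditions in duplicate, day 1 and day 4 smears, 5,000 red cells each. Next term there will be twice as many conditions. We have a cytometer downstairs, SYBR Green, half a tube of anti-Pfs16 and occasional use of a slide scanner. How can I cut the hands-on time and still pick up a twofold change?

I would move both counts to the cytometer, starting with day 1, which immediately removes half your slides. Run the assay in 96-well plates and stain a few microlitres of each culture with 1x to 2x SYBR Green for 20 to 30 minutes at 37°C. Wash, gate on single cells and collect 100,000 events, with uninfected red cells to set the gate. SYBR also counts drug-killed parasites, so it is worth buying MitoTracker Deep Red and adding it at about 100 to 200 nM to identify live ones.

For the gametocytes, SYBR alone cannot reliably separate early stages from asexuals. The cheapest solution is to add heparin at 20 U/ml once reinvasion is complete, maintain it, and read SYBR and MitoTracker double positives around day 6 or 7, when the asexuals have cleared. Collect enough cells for at least 200 gametocytes, or about 200,000 at 0.1% gametocytaemia. That gives roughly 7% counting error, against 45% for the five you would find in 5,000 cells. Variation between cultures then becomes the limit, so keep three independent runs.

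If you need to stay with day 4, use anti-Pfs16 plus SYBR on fixed, permeabilised cells. It adds washes, and half a tube may not last the term, so titrate it first. Otherwise, save it for checking your live gate.

Before switching, read one run both ways, including vehicle, a known inducer and your harshest drug treatment, where dead parasites will cause most trouble. Check that the fold changes agree. With a plate loader, expect a few hours of hands-on work per run.

The scanner is the fallback if flow background is too high, provided it resolves parasites well, ideally under oil. It only saves much time with automated counting, and early gametocytes are hard to classify. Keep making one smear per condition, but read it only when a flow result looks odd.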